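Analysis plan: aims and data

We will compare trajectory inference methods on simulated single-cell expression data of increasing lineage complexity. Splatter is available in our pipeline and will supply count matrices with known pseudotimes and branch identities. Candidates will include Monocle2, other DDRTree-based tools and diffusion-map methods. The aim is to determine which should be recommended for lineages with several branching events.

**Design.** Every method will run on both Splatter and PROSSTT, matched for bifurcation range and cells per branch. Splatter alone could favour a method whose lead vanishes elsewhere. Under largely default count settings, its embedded branches often approach earlier segments, and Monocle2's pseudotime accuracy declines with these short-circuits while diffusion maps remain accurate.

**Reporting.** Pseudotime and branch accuracy will be given for each simulator and bifurcation count. Splatter trees beyond four bifurcations will appear separately, a precaution that is only partial.

**Overlap.** Its source is unsettled, so we will locate it before excluding any tree. In several simple and complex trees, we will divide noise-free gaps between non-adjacent branches by branch length and compare with matched trees built to diverge. Trees with much smaller gaps will be regenerated or reported separately. Otherwise we will keep them and count nearest-neighbour links between non-adjacent branches in normalized counts and each embedding. Excess links would implicate noise or embedding without proving an effect on accuracy.

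**Decision.** We will recommend methods that lead on both simulators. A win limited to short-circuited trees will count only if their noise-free branches are well separated.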